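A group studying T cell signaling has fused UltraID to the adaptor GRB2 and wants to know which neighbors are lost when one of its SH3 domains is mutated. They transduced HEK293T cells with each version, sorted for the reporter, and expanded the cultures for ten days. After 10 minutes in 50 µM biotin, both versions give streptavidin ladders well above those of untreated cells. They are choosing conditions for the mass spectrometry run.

The host is HEK293T, a cell line, and it already labels within minutes. The choice of conditions follows from how the bands arise.

The ligase uses biotin and ATP to tag nearby proteins. Over a short interval, the observed signal is approximately S = B + r × t, where B is existing biotinylation, r is the labeling rate at the supplied dose, and t is time. Detection requires r × t to stand out from B.

In expanded primary human T cells, r can be so small that a brief pulse is invisible. There, one starts at 500 µM for 16 hours to compensate. Here the untreated lanes give B, and the pulsed lanes show that r × t is already ample. The bait's role in T cell signaling does not change that. Increasing t would only blur timing and risk more background.

The group should therefore keep 50 µM for 10 minutes. They can wash, lyse and enrich as usual, comparing replicates of both versions alongside untreated cells and an inert control fusion.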